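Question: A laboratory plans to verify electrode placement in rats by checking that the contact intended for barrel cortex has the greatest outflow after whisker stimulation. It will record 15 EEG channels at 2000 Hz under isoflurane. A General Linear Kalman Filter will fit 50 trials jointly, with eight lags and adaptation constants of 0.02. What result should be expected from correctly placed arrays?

Model answer: The test relies on a ranking drawn from numerous, swiftly updated estimates. Swift updating leaves little opportunity for noise to average out, and each extra parameter is another place for a false effect to appear.

Here dense sampling multiplies the lags, while joint fitting accelerates adaptation. Other contacts will acquire artificial outflow, so the barrel contact is unlikely to stand clear. Properly placed arrays could be rejected or needlessly moved.

The expected result is thus an overfitted model that may match the EEG closely yet fail to identify the driver. The laboratory should fit trials one at a time, with eight lags and both constants at 0.02–0.05, and average their squared partial directed coherence. The barrel contact should then emerge, with a somewhat delayed peak. Retaining the joint fit would mean antialiased downsampling to about 500 Hz with two lags or, less certainly, constants near 0.001.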